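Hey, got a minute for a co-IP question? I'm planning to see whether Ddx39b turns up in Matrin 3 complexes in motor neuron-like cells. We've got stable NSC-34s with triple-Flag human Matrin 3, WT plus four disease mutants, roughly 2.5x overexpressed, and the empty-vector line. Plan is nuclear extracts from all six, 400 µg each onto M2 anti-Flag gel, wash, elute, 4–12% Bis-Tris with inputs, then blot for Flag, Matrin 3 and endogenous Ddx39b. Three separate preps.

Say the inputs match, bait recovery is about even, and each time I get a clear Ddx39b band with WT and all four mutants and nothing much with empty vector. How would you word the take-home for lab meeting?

The first thing I'd ask is whether Ddx39b could be sticking to the M2 antibody or gel. To explain your result, that background would have to rival the bait lanes, but the empty-vector sample sees the same resin and the same amount of extract and gives almost nothing. That lane also argues against antibody heavy chain, which runs near Ddx39b at about 50 kDa, provided you elute all six identically.

Both proteins bind RNA, so they could well be riding on the same transcripts. That would undermine a claim of direct binding, but a shared ribonucleoprotein still counts as a complex for your question. An RNase-treated IP would test that next. Overexpression could favour some extra association, though 2.5-fold is modest and unlikely to account for the whole signal.

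I'd say: "Endogenous Ddx39b reproducibly co-immunoprecipitates with Flag-Matrin 3 from NSC-34 nuclear extracts, with little background in the empty-vector control. The association is seen with wild type and all four disease mutants, so none of these mutations abolishes it." If anyone asks, you haven't yet tested whether it is direct or RNA-dependent, and claiming equal binding would need Ddx39b quantified against recovered bait.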